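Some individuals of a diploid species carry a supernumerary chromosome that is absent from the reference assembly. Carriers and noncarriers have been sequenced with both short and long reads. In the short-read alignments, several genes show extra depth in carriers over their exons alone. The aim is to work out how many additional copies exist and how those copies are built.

Depth arises in two stages: a sequence yields reads in proportion to its copy number, and the aligner places those that resemble the reference closely enough.

Suppose a carrier has two ordinary copies and n extra ones, and the extra copies contribute aligned reads to a region with relative efficiency f. After each sample's depth is divided by its genome-wide mean, the carrier-to-noncarrier ratio is R = (2 + nf)/2.

For conserved exons, f is near one. For introns, f is zero if they are absent, as in a retrocopy, but also approaches zero if they are too divergent for short reads to align. Both structures thus predict the same coverage. Sharp boundaries do not help, since conservation can change abruptly at splice sites. The procedure follows from this.

1. Calculate R separately for exons and introns. Estimate n as 2R − 2 from exons, checking that poor noncarrier coverage has not inflated R.

2. Raise f by mapping long reads with a genomic aligner, since they can carry divergent stretches into an alignment. Carrier excess throughout the gene, with many more variants in introns, indicates a complete duplicate. This suggests purifying selection on exons without proving function.

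3. Recover intronless reads, which standard genomic settings may reject because they require large gaps. Realign candidates, including clipped and unmapped reads, with a splice-aware tool such as GMAP. Direct exon joins support a retrocopy. Keep this pass separate, as it can leave most ordinary reads unmapped.

4. For samples with only short reads, seek carrier-specific exon-exon junctions, and assemble clipped ends and unmapped mates to see what follows each exon. Clipping alone fits either structure. These checks rest on reasoning rather than demonstration.

5. Require the structure to explain all alignments and recur among carriers. Otherwise, report amplified exons of unresolved structure.

Both errors are known from examples in one group of fishes. Their frequency and the divergence required are unmeasured, so compare read types for each gene.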